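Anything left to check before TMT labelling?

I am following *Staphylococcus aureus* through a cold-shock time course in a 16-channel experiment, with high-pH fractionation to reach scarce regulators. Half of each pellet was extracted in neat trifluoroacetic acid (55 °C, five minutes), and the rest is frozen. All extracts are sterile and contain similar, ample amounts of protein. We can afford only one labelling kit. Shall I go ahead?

Hold the labels. With this organism, brief acid extraction can forfeit over half your peptide identifications, even from sterile, protein-rich extracts. Channels sharing that loss may still agree nicely.

Divide a spare culture into three acid preparations and three bead-beaten in buffered 8 M urea (0.1 mm silica, 3 × 45 seconds, 6.5 m/s). Clean up, digest and run equal unlabelled peptide loads identically, without match-between-runs. Let peptide counts decide, since variation between strains is poorly known. Unless acid comes close, bead-beat your frozen halves and label those digests.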